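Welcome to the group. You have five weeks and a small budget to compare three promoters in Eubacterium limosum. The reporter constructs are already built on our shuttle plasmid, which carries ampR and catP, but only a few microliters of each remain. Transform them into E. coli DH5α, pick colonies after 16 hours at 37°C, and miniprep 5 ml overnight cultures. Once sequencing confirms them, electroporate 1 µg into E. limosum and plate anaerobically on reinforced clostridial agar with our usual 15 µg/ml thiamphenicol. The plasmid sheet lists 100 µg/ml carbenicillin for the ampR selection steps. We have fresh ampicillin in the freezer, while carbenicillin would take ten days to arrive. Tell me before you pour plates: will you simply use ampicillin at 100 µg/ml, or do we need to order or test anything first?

The same beta-lactamase handles both drugs, so what matters is whether ampicillin's faster breakdown could hurt any of our steps. On plates, resistant colonies clear the drug around them and let satellites grow. At 16 hours on fresh plates, though, any satellites should be pinpoints beside the true colonies, so picking will be straightforward.

In liquid, the ampicillin will be destroyed well before morning, which could let cells without plasmid accumulate. But we need only 1 µg per electroporation plus perhaps another for sequencing, against a typical 10 to 20 µg from 5 ml with a high-copy plasmid. We would have to lose 80% or more of the yield, which is unlikely in a single overnight from a fresh colony. I don't know our copy number, and a low-copy origin would narrow that margin, but it would do so with carbenicillin too.

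The few microliters of stock made me consider a trial run. However, a transformation typically uses one microliter or less, intact plasmid usually gives plenty of colonies, and switching between these drugs does not affect DNA uptake. A trial would protect us from very little.

Could the choice carry through to the promoter comparison? Selection in E. limosum uses catP and thiamphenicol, and what goes into those cells is purified, sequenced DNA, so the antibiotic used in DH5α has no bearing on it. Meanwhile, waiting would cost ten of our 35 days, which we need for the slower anaerobic work.

I'll use the fresh ampicillin at 100 µg/ml for the DH5α plates and overnights, and I'm very confident it will do the job. We don't need to order or test anything first, so I'll pour today.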